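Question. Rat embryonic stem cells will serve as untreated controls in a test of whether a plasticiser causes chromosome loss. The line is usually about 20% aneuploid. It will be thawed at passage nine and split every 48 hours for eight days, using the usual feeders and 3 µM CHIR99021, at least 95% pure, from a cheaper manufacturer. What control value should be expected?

Model answer. The obvious forecast carries a baseline over from one source of a material to another. Products that meet one specification can differ in ways it never measures, so a figure may be repeatable only while the source stays the same. In flour analysis, two lots of amylase with equal labelled activity can leave very different amounts of wholemeal starch undigested, although the kit controls hardly move.

The 20% figure likewise belongs to this line in its previous inhibitor. It could be an underestimate, and anyone comparing treated cells against it might blame the plasticiser for damage done by the medium.

No firm value can therefore be given. It may stay near 20%, but 40% or more is possible: limited evidence shows that changing CHIR99021 supplier can raise aneuploidy that far within about three passages, while cells grow and survive much as before. Before committing the working stock, grow halves of one karyotyped vial in the old and new products for at least three passages. Score about 55 metaphases each, enough for a good chance of detecting a 25-point difference. Keep the old source unless an unacceptable rise is excluded, and take the expected value from this fresh count.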